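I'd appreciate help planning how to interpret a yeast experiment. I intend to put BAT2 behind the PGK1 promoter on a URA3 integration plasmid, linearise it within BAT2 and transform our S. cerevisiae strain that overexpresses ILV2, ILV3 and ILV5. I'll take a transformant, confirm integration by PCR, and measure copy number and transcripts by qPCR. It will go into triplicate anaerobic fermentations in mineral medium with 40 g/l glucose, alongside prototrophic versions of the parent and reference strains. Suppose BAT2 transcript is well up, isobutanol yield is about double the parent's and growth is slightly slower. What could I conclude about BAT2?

Besides extra BAT2 expression, your transformant gains URA3 and plasmid sequence. Marker status would matter against a uracil-requiring parent, but your prototrophic comparators remove that difference. Residual differences in URA3 dosage might nudge growth, but are very unlikely to double isobutanol yield.

The integration itself also deserves a thought. Cutting within a complete BAT2 coding sequence targets the native locus and reconstitutes two intact copies, one behind each promoter, so you aren't disrupting the gene. Tandem insertions would change the dose, which your qPCR will reveal.

Finally, a single transformant could carry an unrelated mutation shared by all three fermentations. Slightly slower growth could plausibly arise that way, but a chance doubling of the very product that Bat2 helps supply is unlikely. Bat2 interconverts valine and 2-ketoisovalerate in the cytosol, where the keto acid is decarboxylated on its way to isobutanol.

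You could reasonably conclude that BAT2 overexpression roughly doubles isobutanol yield in this ILV2, ILV3 and ILV5 background under these anaerobic conditions, implying that Bat2 capacity partly limited production in the parent. The result wouldn't show that BAT2 does the same alone. I would report the slower growth as a property of the strain, without assigning its cause.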